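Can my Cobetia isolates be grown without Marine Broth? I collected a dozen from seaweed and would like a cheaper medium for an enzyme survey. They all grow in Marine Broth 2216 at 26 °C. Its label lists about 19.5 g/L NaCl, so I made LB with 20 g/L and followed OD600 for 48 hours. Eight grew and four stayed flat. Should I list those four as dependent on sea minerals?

The detail that stands out is that you took your NaCl figure from the Marine Broth label. That broth also contains substantial amounts of other salts, so your LB is less saline overall. More generally, a salt level that works in one base may fail in another, and your flat curves do not yet show mineral dependence.

In the related genus Halomonas, the requirement is often higher in LB, and raising NaCl alone to 8% recovers most strains that fail at low salt. The mechanism is unknown, and I cannot promise that Cobetia behaves alike, but you can check cheaply.

1. Prepare LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, including any salt in a premix. Leave out supplements. This is the most important change.
2. Run your 2% LB alongside it, with Marine Broth as the viability control. Include every isolate, since close relatives can differ.
3. Preculture in each test medium at 28 °C. Wait 14 days from frozen stock before declaring failure, because 48 hours can miss slow starters.
4. Set up replicate curves at OD600 0.05, with a separate blank for each medium and salt level. Read until they plateau, which may take two to six days.
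5. Fit ln(OD600) against time across at least two hours of exponential growth. The slope is the growth rate. Choose a salt level using both this and maximum OD600, since similar rates can hide different yields.
6. Transfer each recovered isolate into the same medium again to confirm it, then record the base and NaCl concentration together.

Growth may still be slower or thinner than in Marine Broth, and an intermediate salt level might also work. Keep isolates that fail in both versions of LB in Marine Broth. List a mineral as required only after adding it has restored growth.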